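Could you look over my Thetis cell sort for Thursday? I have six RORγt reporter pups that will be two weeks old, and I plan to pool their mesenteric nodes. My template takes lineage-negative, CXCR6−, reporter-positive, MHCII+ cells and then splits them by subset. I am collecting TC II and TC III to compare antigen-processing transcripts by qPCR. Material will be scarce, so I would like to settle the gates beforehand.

Keep your template, including its reporter-positive gate. That gate becomes a problem when someone needs all of TC I, the subset with the least RORγt, because it can discard almost half of those cells in pups like yours. Your two tubes are for TC II and TC III, both of which express enough RORγt to be selected in the standard way.

On Thursday, run cells from a reporter-free mouse first to establish background fluorescence. Put singlet, viability and CD45 gates ahead of your lineage exclusion, and retain the CXCR6− step, which removes lymphoid tissue inducer cells. From the RORγt+ MHCII+ population, separate your two subsets as planned, using fluorescence-minus-one controls wherever a boundary is unclear.

To protect your yield, keep the suspension cold, filter it just before sorting, and collect directly into lysis buffer. Note how many cells enter each tube so that you can match the qPCR inputs. Opening the gate to reporter-negative events would offer little gain for these subsets and could let dendritic cells into your samples.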